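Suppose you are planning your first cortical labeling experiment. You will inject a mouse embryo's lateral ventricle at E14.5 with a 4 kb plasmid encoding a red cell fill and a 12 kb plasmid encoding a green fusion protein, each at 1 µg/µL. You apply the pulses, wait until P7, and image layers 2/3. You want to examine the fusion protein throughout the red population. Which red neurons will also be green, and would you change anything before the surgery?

Lengthen the red plasmid to about 12 kb, and check on an uncut gel that both preparations are similarly supercoiled. Otherwise, expect double-labeled neurons on top and a red-only fringe underneath.

Many of you predicted the reverse. The green plasmid has a third as many copies, so surely it dilutes out sooner and marks only early, deep neurons. But think about DNA moving through a gel. Small, supercoiled molecules travel farthest. In tissue, they seem to reach older cells that have already left the ventricular surface. Large or relaxed molecules mainly reach the progenitors lining it. Cortex is built inside out, so those progenitors' later daughters finish nearest the pia.

Could you just use 3 µg/µL of green and 1 of red? That equalizes copies, but leaves mobility unchanged.

The offset is a few tens of micrometers, with plenty of overlap, and it is useful when you want staggered cohorts. It rests on few animals, and no formula predicts it. Measure depths from the pia within each brain, and swap fluorophores, because deeper cells generally look dimmer.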